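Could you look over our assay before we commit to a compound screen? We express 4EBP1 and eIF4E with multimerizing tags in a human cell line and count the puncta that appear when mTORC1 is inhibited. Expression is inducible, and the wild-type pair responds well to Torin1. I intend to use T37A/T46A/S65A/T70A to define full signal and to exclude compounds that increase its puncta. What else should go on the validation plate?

I would change both uses of that mutant. In this type of reporter, it can still gain puncta under mTORC1 inhibition, whether expression is low or high. Your full-signal value would be too small, and your exclusion rule could remove the inhibitors you want.

Start by making a 4EBP1 in which all serines and threonines, including your four, become alanine. That is your always-on candidate. The leftover regulation probably involves sites nobody has mapped, so adding just S83A is not dependable. Alanines in place of the RAIP docking motif, residues 13–16, offer a less thoroughly examined alternative.

Next, add two supporting constructs. Y54A/L59A disrupts eIF4E binding and will expose aggregation that a saturated control conceals. It is a cleaner negative than four aspartates, which respond slightly at high expression. The other construct keeps the four major sites and has alanine at the remaining serines and threonines. It should behave like wild type, showing that the mutation load does not drive clustering.

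Plate these with wild type and your present mutant, and apply vehicle or 50 nM Torin1 for about 12 hours. Tune the conditions on wild type, since 293T cells, for example, are less sensitive than U2OS.

Vary induction and compare cells of similar fluorescence. Count about 50 cells in each of three replicates, calling those above ten puncta positive unless your background requires another cutoff. Inhibited wild type should reach around 70–90%. Approve the always-on candidate only if it is just as high in vehicle as in Torin1. This plate also measures your present mutant's response, which matters because the evidence covers one design and findings elsewhere are mixed.

During screening, retain compounds that raise both wild-type and four-site puncta, even if they wash out slowly. Let endogenous phospho-S6K and phospho-4EBP1 blots decide, because phosphatases affect the images too.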